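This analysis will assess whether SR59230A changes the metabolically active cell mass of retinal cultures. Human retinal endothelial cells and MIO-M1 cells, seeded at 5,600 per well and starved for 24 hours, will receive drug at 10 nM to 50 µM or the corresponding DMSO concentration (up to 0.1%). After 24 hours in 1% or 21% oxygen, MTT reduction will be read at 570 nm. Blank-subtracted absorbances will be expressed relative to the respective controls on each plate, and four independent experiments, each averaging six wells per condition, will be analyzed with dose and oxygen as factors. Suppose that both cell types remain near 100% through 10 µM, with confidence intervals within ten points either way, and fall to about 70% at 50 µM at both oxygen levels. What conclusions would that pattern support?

Your design matches the solvent and uses independent experiments as replicates, so the main question is what a lower MTT signal means. Formazan reflects both cell number and reducing activity per cell. SR59230A is a lipophilic amine, and at 50 µM it could plausibly disturb membranes or metabolism enough to lower the signal by 30% without killing 30% of the cells. That limits claims about death, but fits your endpoint of metabolically active mass. Hidden cell loss at lower doses is unlikely, since increased activity would have to offset it closely in both cell types and at both oxygen levels.

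Normalizing within each plate also sets both oxygen controls to 100%. You can therefore compare proportional drug responses between oxygen levels, but cannot tell from these percentages whether hypoxia itself affected the cultures. That does not compromise your question about the drug.

The pattern would support the conclusion that 24 hours of SR59230A at up to 10 µM changes metabolically active cell mass by no more than about 10% in either cell type, while 50 µM lowers it by about 30%, with no evident dependence on oxygen. The decline begins somewhere between 10 and 50 µM, and no IC50 is reached. Because 50 µM far exceeds what β3-adrenoceptor blockade requires, off-target toxicity or metabolic suppression is the likeliest explanation. Concentrations up to 10 µM are reasonable for follow-up experiments under these conditions.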